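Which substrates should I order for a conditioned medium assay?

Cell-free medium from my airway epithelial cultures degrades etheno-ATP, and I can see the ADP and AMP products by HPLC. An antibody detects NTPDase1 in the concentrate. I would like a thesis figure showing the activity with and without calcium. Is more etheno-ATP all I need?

Order etheno-ADP too. Wash the enzymes identically into 1.2 mM magnesium containing either 1.8 mM calcium or 5 mM EGTA, then follow each substrate separately at 2 µM for an hour at 37°C. Although NTPDase1 uses either metal, a mixture's steps can move in opposite directions. With soluble bladder lamina propria enzymes, chelating calcium hastens ATP loss but blocks ADP breakdown, so ADP builds up. AMP made directly from ATP could disguise that block. Published findings vary, so let both sets of curves decide for your cells.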